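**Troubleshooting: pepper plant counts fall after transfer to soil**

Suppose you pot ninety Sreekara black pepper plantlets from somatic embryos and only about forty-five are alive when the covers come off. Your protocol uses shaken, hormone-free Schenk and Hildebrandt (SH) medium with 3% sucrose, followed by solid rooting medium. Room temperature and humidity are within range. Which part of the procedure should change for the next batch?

**Replace the sucrose in the conversion liquid with 3% glucose.** Sreekara converted on 3% sucrose has weak taproots, and losing around half is typical even after charcoal rooting medium. Glucose produces sturdy, branching taproots and largely prevents the deaths.

**Where to make the change.** Alter only the conversion stage. Embryos scarcely proliferate in 3% glucose, so stocks stay on 1% sucrose in darkness at 25°C. Other sugars and sugar alcohols are not interchangeable with glucose: at matching molarity, fructose gives thin roots and sorbitol gives sickly, poorly rooted plantlets.

**How to run the next batch.** Inoculate 50 mL of glucose SH, pH 5.8, in a 250 mL flask with about 50 mg of embryogenic mass that has reached torpedo stage. Shake for 30 days on a 16-hour photoperiod, exchanging the medium midway. Drop the routine rooting passage and plant directly into 4 × 4 cm pots of 1:1 sand and potting soil. Harden beneath moistened clear bags for 15 days at 25 ± 2°C and 70% humidity, with 16-hour days at 400 μmol/m²/s.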